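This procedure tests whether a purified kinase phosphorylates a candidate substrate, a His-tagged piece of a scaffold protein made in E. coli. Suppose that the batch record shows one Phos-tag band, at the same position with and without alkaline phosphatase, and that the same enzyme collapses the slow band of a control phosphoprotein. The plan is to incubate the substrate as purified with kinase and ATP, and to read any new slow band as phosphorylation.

The telling detail is the single band that a working phosphatase leaves in place. Substrates can emerge from E. coli already phosphorylated, as a His-tagged fragment of the channel KAT1 does despite having no kinase domain. Such a preparation has a slow band before the reaction begins and calls for phosphatase treatment. This batch has no starting shift to mistake for product.

1. Use the substrate as purified. Treatment and repurification would cost time and protein with no slow band to remove.
2. Mix it with kinase and ATP, and stop an aliquot immediately. This routine time-zero sample marks the starting position.
3. Incubate the remainder beside a reaction without kinase, so that any change can be tied to the added enzyme.
4. Run the samples on a Phos-tag gel, with an ordinary gel to confirm equal loading.
5. Divide the slow-band signal by the total substrate signal in each lane to obtain the shifted fraction.

If a slow band appears only after incubation with kinase, score it as phosphorylation in the reaction, as planned.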